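Judging by how completely the recovered peptides are cut, I would have picked overnight room-temperature digestion for proteins aggregated on silica beads. Yet a short, hot digestion with heat-stable trypsin identifies more proteins. Possibly the cool aggregates remain impenetrable, and the quality score never sees their contents.

I would also have misread gently harvested leaf hairs, which look short of pectin after five minutes in Toluidine Blue but colour within an hour. Intact cells probably slow the dye. Both readings mistake what was reached for what was there.

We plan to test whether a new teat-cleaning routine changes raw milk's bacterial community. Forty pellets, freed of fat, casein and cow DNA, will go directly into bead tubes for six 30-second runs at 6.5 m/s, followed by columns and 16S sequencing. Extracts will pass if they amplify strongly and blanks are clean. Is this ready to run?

Again the quality test inspects only what comes out, so material left shut in escapes notice. Bacteria with stubborn walls would be my aggregates or intact hairs, and amplification my flattering score. Beads alone can under-recover Staphylococcus and Streptococcus and lower Shannon diversity, probably through incomplete breakage. I could miss a cleaning effect on those very genera.

It needs changing first. Waiting cures the pale hairs, but my walls call for enzymes before beating: lysozyme with 100 U mutanolysin at 37 °C, followed by proteinase K at 55 °C. Thirty minutes apiece suffices. Because the evidence across labs is inconsistent, I will check whether digestion shifts profiles beyond replicate scatter. Our hard setting also needs justifying against a gentle one. I will extract a defined whole-cell mixture of staphylococci, streptococci, Gram-negatives and Corynebacterium at both, and let its true composition decide.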